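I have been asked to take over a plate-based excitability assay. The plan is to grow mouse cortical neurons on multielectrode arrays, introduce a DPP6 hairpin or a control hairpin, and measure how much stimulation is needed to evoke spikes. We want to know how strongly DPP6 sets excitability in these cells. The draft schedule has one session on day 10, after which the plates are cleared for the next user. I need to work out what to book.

The single session bothers me. In mouse cerebellar granule neurons, this protein's knockdown shifts resting conductance far more at two weeks than at 8–10 days. My own view is that the young cells just haven't matured electrically. I can't simply transfer that timetable to cortical neurons on arrays, but neither can I assume day 10 is safe. Control wells would tell me whether there is an effect that day, without telling me how large it gets.

So I need two ages from one preparation. I'll set up sister cultures and measure stimulation thresholds for about ten well-isolated control neurons and ten knockdown neurons, spread across wells, on days 8–10. I'll do the same on days 14–18. Then I'll ask whether the separation between groups has increased, and whether the control thresholds have themselves moved.

If either has happened, the later window is the one I'll try first for the full assay. If separation and controls both stay about the same, day 10 can stand. I'm booking days 10 and 16 and keeping the plates.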